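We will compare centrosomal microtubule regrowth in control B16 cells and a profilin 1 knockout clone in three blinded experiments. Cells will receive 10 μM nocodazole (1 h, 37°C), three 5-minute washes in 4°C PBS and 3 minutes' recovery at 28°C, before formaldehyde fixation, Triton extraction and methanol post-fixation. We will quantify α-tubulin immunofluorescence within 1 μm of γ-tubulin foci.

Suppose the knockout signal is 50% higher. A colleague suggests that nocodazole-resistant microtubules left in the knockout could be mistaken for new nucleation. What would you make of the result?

Your colleague is pointing to the assay's main assumption, that both lines start with essentially no cytoplasmic microtubules. Regrowth assays work well in cultured dividing cells with dynamic arrays, and less well in neurons or other cells rich in stable polymer. B16 cells belong to the first group, although losing profilin could alter their microtubule stability somewhat.

To explain your result, surviving polymer would have to supply an extra signal equal to half the entire control aster, within 1 μm of the centrosome. It would have to survive both an hour in 10 μM nocodazole and fifteen minutes of cold washing. A few resistant microtubules might, but that much is unlikely. Centrioles do survive, but they contribute to both lines. Coverslips fixed after the last cold wash would measure this baseline directly, and I would expect little beyond centriolar dots.

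Fixing before extraction also retains some soluble tubulin, which could differ between lines. However, that diffuse signal should be modest beside a three-minute aster, and local background subtraction deals with it.

I would take the result as increased centrosomal microtubule regrowth in the knockout clone, most likely through greater nucleation and consistent with profilin 1 restraining that process. Intensity measures polymer, so the 50% need not mean exactly 50% more nucleation events. Add the zero-time coverslips to answer your colleague, and re-express profilin 1 to tie the effect to the gene, but I would not expect leftover microtubules to overturn the finding.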